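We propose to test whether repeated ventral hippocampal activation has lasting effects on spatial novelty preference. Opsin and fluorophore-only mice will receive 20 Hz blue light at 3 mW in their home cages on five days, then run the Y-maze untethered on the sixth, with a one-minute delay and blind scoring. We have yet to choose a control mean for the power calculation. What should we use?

Review: With a sham as the sole baseline, I ask whether it could exhaust the response by itself. Zinc chelators may do this in proton channel recordings: they favour opening, and a true activator then seems inert, probably because both promote the same state. The counterpart in this maze is light during the delay and test, which can leave opsin-free mice at chance, probably by distraction, with no preference for stimulation to abolish.

However, flashes must be present to compete with exploration. Yours end the day before, and the entire maze session runs without them. Use the laboratory's ordinary mean for implanted controls in this task. If that is 65%, with an SD of 12 points, about 11 mice per group gives 80% power to detect complete loss of preference.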